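When an outcome has several requirements, evidence that the easier ones are met makes success seem commoner than it is. Learn to spot this in unrelated settings.

In fruit fly mutants that lose flight with age, the nerves supplying the flight muscles often keep or extend their branches while losing synaptic proteins. A screen based on branch length passes these nerves as sound, because it never examines their connections.

In drug testing, a young liver fluke may stop moving yet retain intact membranes and working enzymes for days. Stillness is easier to achieve than death, so a movement score credits the drug with kills that a viability stain would refuse.

Both readouts stop short of the claim made from them. Now practise on this plan.

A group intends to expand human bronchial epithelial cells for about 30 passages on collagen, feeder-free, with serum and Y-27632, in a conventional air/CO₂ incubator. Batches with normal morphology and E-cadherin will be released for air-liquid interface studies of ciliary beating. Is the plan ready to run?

Release depends on traits that cells could keep after losing the ability to differentiate.

| Case | Observed | Claimed | Direct test |
|---|---|---|---|
| Fly | Long branches | Intact synapses | Synaptic staining |
| Fluke | Stillness | Death | Live/dead staining |
| Airway | Normal monolayer | Lasting ciliated tissue | Pilot differentiation |

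The group therefore risks releasing useless batches. Pig airway cells suggest a particular variable to examine. Expanded this way in ambient oxygen, they look healthy but almost always fall apart during differentiation, whichever oxygen level is then used. Expansion at 2% O₂ can preserve their function, although the reason is unknown.

For human cells this is only a suspicion, so add a comparison before committing. Divide each donor's cells at isolation between 2% and 21% O₂, banking periodically. At the intended passage, differentiate both sets in ambient oxygen with Y-27632 still included. Follow attachment and resistance for three weeks or more, stain for cilia and mucins, and choose the expansion condition from those results.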